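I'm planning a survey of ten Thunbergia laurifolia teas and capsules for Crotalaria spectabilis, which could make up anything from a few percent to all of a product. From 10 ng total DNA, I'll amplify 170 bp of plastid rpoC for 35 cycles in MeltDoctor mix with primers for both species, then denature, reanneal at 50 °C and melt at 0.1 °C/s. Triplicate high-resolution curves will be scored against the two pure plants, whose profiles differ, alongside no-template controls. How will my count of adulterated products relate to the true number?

Let's follow a Crotalaria template through a product where it makes up 3% of the target DNA. Our worry is that Thunbergia will swamp it. Plastid genomes are present in many copies per cell, so 10 ng should give us at least thousands of these minority templates. The primers fit both species, so both amplify and reach the plateau together, roughly preserving their ratio. Losing tenfold ground would take an efficiency deficit of around 10% per cycle sustained over some 25 cycles, which is unlikely with matched primers and such a short product.

Now we denature and cool to 50 °C. Our Crotalaria strand is surrounded by Thunbergia partners and, because rpoC is conserved, will usually pair with one. Its original complement does the same, so a 3% minority becomes nearly 6% of the duplexes. These heteroduplexes carry mismatches and stay paired until we heat them, when they open early, probably by several degrees. We are therefore looking for a separate low-temperature shoulder, which is much easier to see than a tiny shift in the main peak. With a saturating dye, a change of several percent should generally exceed the scatter between normalised curves.

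Could our molecule have been destroyed earlier, during drying or storage? Those steps fragment DNA, but 170 bp usually survives in dried leaf, and both plants have probably had similar treatment. A heavily processed extract might fail to amplify, which we would see and record as undetermined.

We should therefore expect our count to match the true number, or come very close, with any miss most likely at the very bottom of the range. Mixtures will often match neither pure plant, so we should score a reproducible shoulder or intermediate curve as suspected adulteration, keeping the normalisation window below that shoulder. A 2–3% mixture of the two leaf powders would document the detection limit, and sequencing would confirm that an unusual curve comes from Crotalaria.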